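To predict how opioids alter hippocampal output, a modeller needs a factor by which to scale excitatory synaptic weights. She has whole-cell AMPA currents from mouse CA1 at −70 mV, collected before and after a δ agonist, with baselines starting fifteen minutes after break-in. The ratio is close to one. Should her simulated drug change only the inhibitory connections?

Estimate the factor from recordings made with 100 µM intracellular spermine. The reason follows from a simplified description of the current.

Let A be the polyamine-insensitive current, C the fully unblocked current through calcium-permeable AMPA receptors, and b the fraction of C blocked. Then I = A + C(1 − b).

Suppose a drug removes a fraction r of the block, as δ agonists and tianeptine apparently do independently of disinhibition. The scaling factor is

F = 1 + Cbr / [A + C(1 − b)].

Dialysis without spermine drives b toward zero. The baseline climbs to A + C, and F approaches one however effective the drug is. Her ratio therefore cannot yet justify leaving excitation unchanged.

Supplying spermine maintains b. This mechanism is inferred and laboratories' findings conflict, so she should interleave both internals, record from break-in, and check whether omitting spermine raises the baseline and lowers F.

She should not reuse F for µ agonists, some of which only disinhibit even with native polyamines. Each needs its own recordings, including field responses with and without GABA-A blockade.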